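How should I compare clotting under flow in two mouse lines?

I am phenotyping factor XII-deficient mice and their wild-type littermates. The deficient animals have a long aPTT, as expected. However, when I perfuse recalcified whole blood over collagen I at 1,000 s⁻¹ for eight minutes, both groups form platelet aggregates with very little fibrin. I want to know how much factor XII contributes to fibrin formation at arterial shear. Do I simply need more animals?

Fibrin images like yours arise when platelets settle on collagen and enough thrombin builds up locally to overcome washout. On collagen alone, that can take most of an eight-minute run. Your wild types therefore have little fibrin for the deficiency to remove.

Before adding animals, make collagen plus immobilised tissue factor (TF) your main surface. TF gets coagulation going, yet the resulting fibrin can still depend partly on factor XIIa. The absolute gap between genotypes may therefore widen.

1. Apply two 2 µL spots of fibrillar collagen I at 50 µg/mL. Rinse after an hour, overlay the downstream spot with roughly 500 pM TF, and block.
2. Titrate TF using wild-type blood with and without corn trypsin inhibitor (CTI, 40 µg/mL at collection). Untreated fibrin should accumulate mostly from minute four to minute eight.
3. Include wild-type controls with inactivated factor VIIa (1 µM), alone and with CTI. TF should hasten fibrin, inactivated VIIa should suppress it, and the combination should outperform either blocker.
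4. Run both genotypes at your current shear. Just before the chamber, mix ten parts citrated blood with one part buffer containing 63 mM CaCl₂ and 32 mM MgCl₂.
5. Capture platelets and fibrin every two minutes, threshold above platelet-bound fibrinogen, and note when fibrin first appears.
6. On each surface, calculate Δ = mean wild-type coverage − mean deficient coverage. Then calculate Δ(with TF) − Δ(without TF), treating each mouse as one replicate. Give baselines, and avoid percentages near background.

Support for this comes from limited work in human blood, and other laboratories' results are mixed. Treat the amounts as starting points for mice, and use the CTI comparison as your own check. If CTI has no effect, confirm that it works in mouse plasma and adjust TF before interpreting the genotypes. Do not extend the answer to venous shear, soluble TF or denser coatings.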